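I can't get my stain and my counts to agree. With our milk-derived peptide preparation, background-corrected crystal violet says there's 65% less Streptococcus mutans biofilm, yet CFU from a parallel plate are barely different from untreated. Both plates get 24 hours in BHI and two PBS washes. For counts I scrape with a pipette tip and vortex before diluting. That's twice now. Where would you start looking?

I'd start with how well you're dispersing the biofilm. S. mutans forms chains and sticky clumps that survive vortexing, and each gives one colony, so thicker untreated biofilms can be badly undercounted. Both results could also be right, because crystal violet stains matrix and dead cells too.

- To check recovery, stain the scraped wells and look at the suspensions under a microscope. If you see leftover film or clumps, scrape more thoroughly and sonicate in short bursts on ice, using the duration that gives peak CFU from untreated wells.
- If you subtracted a peptide-only blank, you may have overcorrected, since the preparation might stain more without bacteria. Recalculate both groups with the medium + buffer blank and report peptide-only wells separately. If the drop vanishes, the stain alone doesn't establish inhibition.
- The counts may be too noisy, since a 65% drop is only 0.46 log. Use four to six wells per condition, plate in triplicate, and inoculate both plates from one culture.
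- The peptide may reduce matrix while sparing cells, especially if your BHI contains sucrose. Measure insoluble glucan with an anthrone assay. Less glucan per CFU would support this.
- Treated biofilm may be looser and wash away during the extra staining rinses. Fix with methanol for 15 minutes after the PBS washes and see whether the gap shrinks.

If the drop holds and well-dispersed counts still match, use confocal imaging with live/dead and matrix stains to see what has been lost, and report it as reduced biomass without a detectable drop in viable cells.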